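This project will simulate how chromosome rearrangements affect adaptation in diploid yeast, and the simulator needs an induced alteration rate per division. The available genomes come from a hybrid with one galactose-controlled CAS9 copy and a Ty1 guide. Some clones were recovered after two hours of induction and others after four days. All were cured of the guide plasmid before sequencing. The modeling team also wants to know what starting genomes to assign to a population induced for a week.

The rate will come from the two-hour clones alone. We will divide total events by clones, treating them as products of one division, and label the result approximate because Cas9 can persist. Aneuploidy will be reported apart, and each paired terminal deletion and duplication will count as one candidate rearrangement.

Four-day counts will not be divided by elapsed generations. Most such survivors have lost CAS9 at an unknown time, so that calculation would probably understate the rate. We will genotype CAS9, retain negative clones and tabulate the selected loss events separately. These clones should still be altered, because cutting is the probable cause of their escape.

For the week-long scenario, we will neither extrapolate the rate nor assign intact genomes. We will resample the four-day genomes, anticipating about three alterations each, much like the two-hour clones. Prolonged induction will enter the model chiefly as a bottleneck, provisionally one survivor per thousand cells.

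Support for this plateau is slim, so we will compare counts between our two groups before fixing the inputs.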